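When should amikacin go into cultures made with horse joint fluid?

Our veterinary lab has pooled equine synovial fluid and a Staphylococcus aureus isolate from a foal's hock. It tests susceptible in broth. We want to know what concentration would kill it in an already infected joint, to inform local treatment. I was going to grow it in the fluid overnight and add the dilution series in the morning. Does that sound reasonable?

Add amikacin at two aggregate sizes, using a pilot to find the times. An overnight culture will probably give you visible clumps and leave the microscopic stage untested. Both are realistic in joints, and they may need different concentrations.

Seed about 10^5 CFU/ml and shake at 200 rpm and 37°C. In bovine fluid, that gives aggregates of 5–30 µm after around 6 hours and clumps you can see by around 9. Reports conflict, with clumping sometimes taking only an hour or two, so verify this in your equine pool and final vessel. Follow the widest spans by confocal microscopy with SYTO 9, starting early.

Your first series is ready when most cells sit in 5–30 µm aggregates without visible clumps. If you overshoot, start again and wait less. Your second is ready when clumps show. Mix each culture 1:1 with double-strength amikacin in the same fluid and expose for 24 hours.

Disperse with sonication and proteinase K before all counts, and judge 99.9% killing against each series' own load at dosing.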